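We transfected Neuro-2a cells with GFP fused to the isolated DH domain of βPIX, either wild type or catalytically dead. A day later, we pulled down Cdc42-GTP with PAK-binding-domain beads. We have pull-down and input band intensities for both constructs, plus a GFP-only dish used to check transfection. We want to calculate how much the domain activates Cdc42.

Dividing wild type by mutant could report no activation when both fragments activate Cdc42. To see why, consider where the signal comes from.

Let R be pulled-down Cdc42 divided by total Cdc42. With GFP alone, R = B, the basal activity. Active non-muscle myosin II keeps some endogenous Dbl-family GEFs inhibited by binding their DH domains. An excess fragment can compete for myosin without being catalytic, freeing GEFs that add activity D. Wild type also contributes its own catalysis, C. Roughly:

R(dead) = B + D

R(wild type) = B + D + C

When C is small, their ratio approaches one however large D is. The method follows from this.

1. List the fragment's partners. Competition for a substrate or activator lowers activity, while competition for an inhibitor raises it.
2. Most importantly, calculate R(fragment)/R(GFP) for each construct. Similar increases at matched expression suggest that D dominates.
3. Immunoprecipitate endogenous βPIX with an antibody binding outside the DH domain. Displacement predicts less myosin IIB per unit of βPIX.
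4. Release GEFs independently with blebbistatin, starting at 50 µM for 30–60 minutes, and look for activation.
5. Measure Rac1 too, since the responding GTPase varies with cell type.
6. Match growth factor exposure and harvest times, because nerve growth factor transiently dissociates the complex within about ten minutes.
7. Test causal order, because active Cdc42 also dissociates the complex, apparently through PAK1. Ask whether displacement survives dominant negative PAK1 and whether GEF depletion blunts activation. One knockdown may not suffice.

The evidence is thin, results differ between labs, and other mechanisms remain possible, so measure D in your own cells. Do not assume this model where myosin holds little GEF, or for full-length dead GEFs, which can be dominant negative.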